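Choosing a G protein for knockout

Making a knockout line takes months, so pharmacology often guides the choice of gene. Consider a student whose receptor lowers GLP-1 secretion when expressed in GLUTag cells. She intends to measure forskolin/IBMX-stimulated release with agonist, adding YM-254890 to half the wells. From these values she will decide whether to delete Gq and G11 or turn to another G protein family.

Most people would first look for secretion to rebound under YM. However, YM itself depresses the forskolin/IBMX response in these cells, even at 100 nM, which can hide a rebound. The student should substitute 300 nM PMA, whose response is spared. She must verify that YM leaves PMA-only wells unchanged and that receptor inhibition, which PMA can weaken, remains measurable. Clear inhibition that persists unchanged points to another family, although PMA's activation of protein kinase C might obscure an additional Gq contribution. If YM relieves the inhibition, she should target Gq and G11.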